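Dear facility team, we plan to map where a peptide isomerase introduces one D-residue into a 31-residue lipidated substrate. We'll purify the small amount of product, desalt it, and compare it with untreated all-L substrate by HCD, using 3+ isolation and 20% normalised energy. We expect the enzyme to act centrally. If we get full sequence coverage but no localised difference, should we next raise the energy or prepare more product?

Both fallbacks retain the same selected ion, and neither asks whether it can report the change. When a comparison comes out blank despite ample signal, collecting more of that signal often just repeats the blank. Coverage tells you which pieces are measurable, and says little about whether their amounts respond.

With your substrate, I would question the 3+ ion first. In a comparable peptide it fragments thoroughly yet gives no location, while 4+ does. We have no explanation, and the evidence is limited to that sequence. A blank from 3+ could therefore mislead you into thinking that the enzyme acts near an end. Much higher energy is unlikely to help, as even the useful differences fade by about 40%.

Change the precursor to 4+, preferably before using any product. Stay at 20% initially and ask us for about twenty spectra each of product and substrate under identical conditions. We will normalise to total matched fragment intensity and seek the doubly charged y ion that increases most significantly and strongly. The inverted residue should be one or two residues back from that cleavage, towards the N-terminus, and we'll give you a window of about three. Confirm it with a synthetic epimer. If 4+ is also flat, run a known central epimer before interpreting the blank, since terminal sites remain possible.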